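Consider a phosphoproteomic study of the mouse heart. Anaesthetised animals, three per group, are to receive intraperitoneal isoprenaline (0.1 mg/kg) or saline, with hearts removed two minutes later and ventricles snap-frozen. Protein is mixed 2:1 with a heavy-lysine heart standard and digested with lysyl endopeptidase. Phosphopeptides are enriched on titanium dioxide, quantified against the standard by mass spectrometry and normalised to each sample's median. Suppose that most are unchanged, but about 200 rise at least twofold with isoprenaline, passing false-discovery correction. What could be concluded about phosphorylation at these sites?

Let's start with what we measure: a light phosphopeptide divided by its heavy counterpart. The standard may differ from our hearts in its own phosphorylation, but it is the same material in every tube. When we divide the isoprenaline ratio by the saline ratio, it cancels. Because mixing precedes digestion and enrichment, light and heavy forms share those losses, and lysyl endopeptidase gives us lysine-containing peptides that carry the label. Median normalisation removes mixing errors, which is reasonable when most peptides are unchanged.

What doesn't automatically cancel is the amount of each parent protein. Twice as much protein at the same fractional phosphorylation would give twice the signal. But we would need many cardiac proteins to double within two minutes, including the time for drug absorption. Synthesis and turnover generally take hours to days, whereas beta-adrenergic signalling changes phosphorylation within seconds. Abundance is therefore not a credible explanation for this set, and we don't need a matching proteome to reject it.

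We should also ask whether anaesthesia, injection and excision affect the groups equally. These can alter phosphorylation, but the saline animals experience them too. A harder-working heart may respond somewhat differently to the brief interval before freezing, which could affect some energy-stress sites. With prompt, matched freezing, that is unlikely to account for the broad response.

So we can conclude that acute isoprenaline increases phosphorylation at these roughly 200 sites, by about twofold or more relative to saline, subject to the stated false-discovery rate and confident site localisation. We have measured relative change, so a doubling could mean 1% to 2% occupancy or 40% to 80%. Many sites will probably be PKA targets, but the experiment also captures downstream kinases, phosphatase regulation and responses to faster beating, so it does not assign each site to a particular kinase.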